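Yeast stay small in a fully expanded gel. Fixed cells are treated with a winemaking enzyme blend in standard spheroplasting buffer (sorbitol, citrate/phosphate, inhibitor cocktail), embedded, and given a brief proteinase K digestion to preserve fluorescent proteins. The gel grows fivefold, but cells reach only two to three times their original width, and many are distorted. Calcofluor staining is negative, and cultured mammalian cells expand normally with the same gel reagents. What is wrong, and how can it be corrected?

Your likeliest problem is too little proteolysis. Crude winemaking blends such as Lallzyme MMX contain proteases as well as glucanases, and the inhibitor cocktail suppresses activity that appears to help loosen the dense cytoplasm, at least in fission yeast. A brief proteinase K digest then leaves enough crosslinked protein to resist swelling, even though it suffices for mammalian cells. Residual wall is the second possibility, since calcofluor can miss remaining glucan and mannoprotein.

Split one fixed batch and compare these with your current protocol:

1. Omit the inhibitors, including PMSF, during wall digestion. This is the simplest correction, although you should check that your fluorescence survives. Protect it by avoiding detergent beforehand, which may expose the tag to proteases, and adding 0.05% fresh glutathione during gelation to scavenge radicals.
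2. Increase proteinase K stepwise from 3 U/mL (measured by casein assay, since stocks lose activity) for 30 minutes at 37 °C, up to 8 U/mL overnight at room temperature in buffer containing 0.5% Triton X-100 and 0.8 M guanidine hydrochloride. Stronger digestion costs signal.
3. Supplement the blend with Zymolyase 100T at about 0.5 mg/mL for 30 to 60 minutes at 30 °C, without inhibitors. Alone, it can leave constricting remnants in fission yeast. If only this works, residual wall was probably responsible.

Measure about 30 cell widths per condition and choose the mildest treatment that gives undistorted cells matching the gel's expansion factor.

If full expansion costs too much signal, switch to U-ExM with SDS denaturation at 95 °C, then stain with an antibody against the fluorescent protein.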